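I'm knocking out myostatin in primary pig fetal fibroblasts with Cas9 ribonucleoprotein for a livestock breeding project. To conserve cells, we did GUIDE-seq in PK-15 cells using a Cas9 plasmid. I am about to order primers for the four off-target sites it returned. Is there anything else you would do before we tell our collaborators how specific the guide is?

Add computationally predicted sites to that primer order. Search the pig genome, permitting three or fewer mismatches over the 19 PAM-proximal bases. Then deep-sequence every match plus your four hits in fibroblasts edited by your final protocol, beside unedited controls.

Despite stronger Cas9 exposure, the PK-15 screen can overlook rare cuts and favor different loci. Your four could all be negative while a predicted site is edited. This caution comes from limited human-cell evidence, so let your fibroblast data decide, and tell collaborators which sites you tested and at what sensitivity.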